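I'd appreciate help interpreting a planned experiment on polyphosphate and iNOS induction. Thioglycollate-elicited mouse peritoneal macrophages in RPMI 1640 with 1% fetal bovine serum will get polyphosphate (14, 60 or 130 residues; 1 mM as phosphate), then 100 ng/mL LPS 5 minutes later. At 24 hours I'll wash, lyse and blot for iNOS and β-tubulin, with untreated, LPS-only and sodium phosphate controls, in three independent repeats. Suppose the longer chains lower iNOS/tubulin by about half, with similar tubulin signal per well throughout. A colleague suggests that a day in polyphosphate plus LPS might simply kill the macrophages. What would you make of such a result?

Your colleague's idea deserves a look, since LPS-activated macrophages can be injured by their own nitric oxide, and 1% serum offers limited protection against an added stress. But consider what death would do to this blot. Dead cells generally detach or leak their soluble proteins, so washing removes their tubulin along with their iNOS. Losing half the cells would roughly halve both bands and leave the ratio about where it was. You would instead be seeing similar tubulin per well and half the iNOS.

For death to explain that, something like half the cells would have to stop making iNOS while staying attached and retaining their tubulin for many hours. Alternatively, a small subset making much of the iNOS would have to die selectively. Neither is impossible, but both are strained explanations. Provided you load the same fraction of each well and the tubulin band is unsaturated, substantial killing is unlikely.

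I also considered cation binding, because RPMI contains only about 0.4 mM each of calcium and magnesium, and 1 mM polyphosphate could bind an appreciable share. However, every chain length supplies the same number of residues, and even the 14-mer binds these ions well. A clearly weaker effect of the 14-mer would therefore argue against simple depletion. Your sodium phosphate control covers the added phosphate, which is modest beside the roughly 5.6 mM already in the medium.

I would take the result at face value: the longer chains reduce LPS-induced iNOS protein by about half in a largely preserved macrophage population. An LDH measurement on the spent medium would be an easy way to satisfy your colleague, but the plan is sound as it stands. The blot would leave open whether polyphosphate acts on LPS recognition, downstream signaling or iNOS synthesis and turnover.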